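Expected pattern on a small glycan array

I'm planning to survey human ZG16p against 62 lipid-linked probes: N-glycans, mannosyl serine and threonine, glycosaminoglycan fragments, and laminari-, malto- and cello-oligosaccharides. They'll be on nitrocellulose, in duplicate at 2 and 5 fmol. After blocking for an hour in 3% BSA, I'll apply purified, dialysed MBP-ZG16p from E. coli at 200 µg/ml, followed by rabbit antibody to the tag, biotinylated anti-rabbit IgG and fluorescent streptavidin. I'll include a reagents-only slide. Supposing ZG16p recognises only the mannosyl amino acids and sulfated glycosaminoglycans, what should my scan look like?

From ZG16p's specificity alone, you would expect duplicate spots at mannosyl serine, mannosyl threonine and the sulfated glycosaminoglycans, stronger at 5 than at 2 fmol, with everything else dark.

However, your antibody reports wherever the fusion protein binds, and its tag is maltose-binding protein. MBP binds α1,4-linked glucose chains with roughly micromolar affinity, and your array includes malto-oligosaccharides. At 200 µg/ml, the fusion is roughly 3–4 µM, enough for substantial binding to those clustered probes. Dialysis will have removed most of any maltose used for elution, leaving the site available. BSA won't block this specific interaction, and the reagents-only slide won't reveal it because that slide contains no MBP.

So expect the genuine ZG16p spots plus signal across the malto series, especially the longer chains, since lipid coupling can compromise the shortest ones. The β-linked laminari- and cello-oligosaccharides and the N-glycans should remain near background. Taken at face value, the scan would wrongly suggest that ZG16p also recognises starch-like glucans.

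Run MBP alone at the same molar concentration with the same detection reagents, or use ZG16p with a tag that doesn't bind sugars. Adding roughly 1–10 mM maltose is another useful check. The malto signals should appear with MBP alone and disappear with maltose, while the mannosyl amino acid and sulfated glycosaminoglycan signals should require ZG16p.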